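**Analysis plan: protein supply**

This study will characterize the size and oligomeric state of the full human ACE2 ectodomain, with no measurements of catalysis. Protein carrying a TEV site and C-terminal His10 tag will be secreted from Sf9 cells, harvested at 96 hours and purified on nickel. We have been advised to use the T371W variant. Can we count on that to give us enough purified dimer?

Yes. T371W is an established fix for this construct, host and harvest time. Without it, ACE2's carboxypeptidase activity removes its own His tag during culture, so the protein is secreted normally but little is captured on nickel. The mutation obstructs the substrate pocket, preserves the tag and leaves the protein dimeric. Wild type grown with 1 mM EDTA, then given zinc before assays, is the route for active enzyme, but EDTA lowers the yield of either form at least tenfold. We will therefore grow T371W without EDTA and budget on about 10 mg/L.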